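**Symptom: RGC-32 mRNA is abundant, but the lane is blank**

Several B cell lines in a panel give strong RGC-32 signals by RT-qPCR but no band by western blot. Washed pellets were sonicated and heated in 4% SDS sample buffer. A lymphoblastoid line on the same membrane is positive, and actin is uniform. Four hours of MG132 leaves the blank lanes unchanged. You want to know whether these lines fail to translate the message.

**Action:** Test sample buffer containing 300 mM NaCl before pursuing translation. SDS alone can underrecover RGC-32, making weak expression look absent even when actin is uniform. The MG132 result is inconclusive because any increase may have stayed below detection.

For 10 mL of buffer, use 0.6 mL of 5 M NaCl in place of that much water. Split every culture, including the positive line, into equal pellets for salted and standard buffer. Add about 50 µL per million cells, keep sonication and heating constant, and blot equal cell equivalents side by side. Normalize whole, unsaturated bands to actin.

**Interpretation:** Blank lanes may gain a faint band while positive lanes strengthen. If this repeats, switch all samples to salt and verify the band by knockdown. The evidence is qualitative and the best concentration is unknown, so titrate NaCl and re-extract any residue. If nothing changes, retain the standard buffer and record "undetectable under the conditions tested."

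If newly visible protein remains scarce, repeat MG132 and run a cycloheximide chase using the improved buffer, with MYC as a control, stopping before viability falls.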